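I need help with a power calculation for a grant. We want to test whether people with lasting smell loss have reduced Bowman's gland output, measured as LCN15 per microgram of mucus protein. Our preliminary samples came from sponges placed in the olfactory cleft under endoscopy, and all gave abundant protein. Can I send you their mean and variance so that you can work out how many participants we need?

Settle the collection first, because that variance may largely reflect respiratory mucus in the sponges. Neither endoscopic placement nor abundant protein proves olfactory origin. Head-down lavage can give roughly tenfold more LCN15 per unit protein, although evidence is limited.

Repeat the pilot with participants kneeling, forehead on the floor. Instill 1 mL of 37°C saline into one nostril, wait one minute, collect the drainage on standing, and snap-freeze it. Confirm that its LCN15-to-protein ratio far exceeds that of respiratory mucus from a nostril sponge. Then size your age-matched groups from the lavage data.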